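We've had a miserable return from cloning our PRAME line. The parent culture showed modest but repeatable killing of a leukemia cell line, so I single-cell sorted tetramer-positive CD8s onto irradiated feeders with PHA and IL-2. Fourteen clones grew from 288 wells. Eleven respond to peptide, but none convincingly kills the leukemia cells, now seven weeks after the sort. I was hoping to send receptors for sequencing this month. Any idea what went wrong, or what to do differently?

My best bet is that the cloning favoured low-avidity cells. The parent's killing probably came from a small, high-avidity minority, easily missed among fourteen clones, and those cells can be more prone to dying after tetramer binding. Your 5% cloning efficiency is not unusual.

The other candidates are clones that have lost cytotoxicity during expansion, or leukemia cells that now present less antigen. To separate these, titrate peptide from 10 µM to 1 pM on HLA-matched targets, and test killing of leukemia cells with and without 1 µM peptide. Use clones 10 to 14 days after restimulation, at 10:1, with thawed parent culture alongside. A sensitive minority may barely shift the parent's EC50, so look for a small response persisting at doses where the clones are negative.

- If clones kill only pulsed leukemia cells while the parent kills unpulsed ones, low avidity is likely, especially with clone EC50s above roughly 10 to 100 nM. Re-sort as below.
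- If clones make IFN-γ but cannot kill pulsed targets, suspect their condition. Rest them for two days in low IL-2 and try overnight killing. Their receptors may still be good.
- If the parent also fails, thaw earlier leukemia cells and check PRAME, HLA and mycoplasma. Pretreating with 100 U/mL IFN-γ for 48 hours can raise HLA.

For the next sort, select on tumor recognition. Coculture the parent with leukemia cells for about 20 hours and sort CD137-positive CD8s, setting gates on an unstimulated control. Confirm specificity afterwards, since activation dims tetramer staining. Also test whether tetramer-depleted parent cells still kill, because the original activity could have been alloreactive or NK-mediated.

You can still sequence this month. Send those CD137-positive cells directly for paired single-cell TCR sequencing, alongside a resting tetramer-positive sample, and prioritize receptors found in both. Add your two or three most sensitive clones, freezing vials now, then confirm killing by expressing candidates in fresh CD8s. If no parent remains, sequence the best clones while starting a new line with low peptide doses, around 1 to 10 nM.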